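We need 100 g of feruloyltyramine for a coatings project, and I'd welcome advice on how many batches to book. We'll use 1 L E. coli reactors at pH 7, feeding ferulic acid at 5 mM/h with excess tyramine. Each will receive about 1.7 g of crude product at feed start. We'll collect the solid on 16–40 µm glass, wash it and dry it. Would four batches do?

Four could, but your count depends on recovering what you make, and the recipe puts solid into the vessel ahead of a filtration. Such an addition can change the form of a precipitate without changing its amount. If deposition is shared among numerous small particles, the yield looks fine on assay while the material becomes hard to collect.

Your crude product is that addition. A good run reaches a little over 100 mM, or roughly 33 g per litre, with or without it. But seeding this broth, even with pure crystals, tends to block the filter. The evidence is slight and the particle explanation unconfirmed, yet I wouldn't budget on easy recovery from seeded runs. You could have enough product in the reactors and still miss your delivery date.

Drop the 1.7 g and allow spontaneous nucleation. Seeds would spare you the brief rise to 1.4–2 mM dissolved product, but not the temporary slump in respiration, which normally corrects itself within five hours. A 1 L reactor isn't run full and may yield only about 23 g, so book five unseeded batches, each with a filtration slot on the day it finishes, and don't save them up in the cold room for a joint harvest. Wash each cake once or twice with 30–50 mL of 2% HCl. Filtrate losses below 0.5% are achievable, but weigh the first dried cake and check its purity before confirming the remaining bookings.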